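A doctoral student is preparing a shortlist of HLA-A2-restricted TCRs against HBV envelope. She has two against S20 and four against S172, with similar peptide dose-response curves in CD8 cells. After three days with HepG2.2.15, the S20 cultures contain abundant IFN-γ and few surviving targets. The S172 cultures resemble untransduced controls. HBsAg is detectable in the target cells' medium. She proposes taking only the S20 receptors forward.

**1. All the silent receptors share one epitope. Why does that matter?**

It means that nothing shows these targets display enough S172. Secreted HBsAg demonstrates protein production, S20 responses validate only S20, and pulsed peptide needs no processing. An S172 receptor can ignore HepG2.2.15 while killing HepG2-SML, which makes more envelope. Her shortlist could therefore exclude useful receptors.

**2. What experiment would justify rejecting one?**

She needs targets that differ in both envelope abundance and cellular origin. Alongside HepG2.2.15, she should plate HepG2-SML and HeLa stably expressing HLA-A2 and transiently transfected with full-length S containing the matching epitope. Antigen-negative HepG2 and HLA-A2 HeLa provide the controls.

Counting only TCR-positive cells, she should titrate effectors from 1:1 to 1:50 and read IFN-γ and viability, at 72 hours for the hepatoma lines. Weak cytokine release does not exclude killing. Once any S172 receptor responds specifically to a target, failure there becomes grounds for rejecting another. Reactivity to the negative controls also warrants rejection. If all four remain silent, she should try higher expression and a further background.

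**3. How should she choose finalists, and what can she claim?**

She should rank within each epitope, adding purified, transduced CD4 cells to expose differences that CD8 conceals. Function should outweigh multimer staining. Finalists then go onto infected, differentiated, HLA-A2-expressing HepaRG. Hydrocortisone is removed at T cell addition, which limits these cultures to about two days. The readouts are IFN-γ, ALT release, HBeAg and viral DNA per well, because dividing T cells skew per-cell figures.

Success would not establish presentation in patients. Nor would it explain the original miss, for which the evidence is sparse. Low antigen with modest avidity is plausible, and background may matter too. She can check by grading S expression in one line, then comparing both backgrounds with the same construct at similar antigen and HLA levels.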